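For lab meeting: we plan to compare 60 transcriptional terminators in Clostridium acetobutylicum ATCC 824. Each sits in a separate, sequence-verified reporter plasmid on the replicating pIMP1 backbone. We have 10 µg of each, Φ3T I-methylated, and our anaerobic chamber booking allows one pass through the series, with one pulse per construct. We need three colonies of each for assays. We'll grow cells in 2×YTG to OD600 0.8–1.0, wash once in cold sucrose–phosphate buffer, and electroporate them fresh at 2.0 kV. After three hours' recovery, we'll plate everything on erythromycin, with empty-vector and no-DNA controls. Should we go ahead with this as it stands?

With one pulse per construct, the plan depends on the DNA escaping restriction, the cells staying competent throughout the series, and every plasmid supporting growth on erythromycin. The main barrier in ATCC 824 is Cac824I, which cuts GCNGC sites, and Φ3T I methylation protects those sites. Because pIMP1 replicates, no rare integration event is needed.

The required yield is small. Three colonies from 10 µg is 0.3 transformants per µg, whereas methylated replicating plasmids typically give, from memory, thousands per µg or more with this kind of protocol. Even 100 per µg would provide about 1,000 colonies when the whole recovery is plated.

The weakest assumption is that the sixtieth aliquot behaves like the first. At one to two minutes per pulse, the last cells wait one to two hours, and this organism is prone to autolysis. Lysing cells could release ions and nucleases, shortening the pulse and degrading DNA, so that failures cluster at the end. However, cold slows autolysis, sucrose provides osmotic support, and the chamber excludes oxygen. Even from the pessimistic estimate above, competence would have to fall more than 300-fold to leave a construct short. Some decline is plausible, but a collapse of that size in chilled, freshly harvested cells is unlikely.

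The inserts could also matter, since a weak terminator might let transcription run into the replication region and reduce plasmid stability. That is more likely to alter copy number or colony size than to abolish transformation under selection, and sequence verification has already excluded assembly errors. Three hours is a normal recovery period for expressing erythromycin resistance, while the no-DNA and empty-vector controls will reveal failed selection or poor competence.

The risk of any construct yielding fewer than three colonies is low, and the series should go ahead as it stands.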